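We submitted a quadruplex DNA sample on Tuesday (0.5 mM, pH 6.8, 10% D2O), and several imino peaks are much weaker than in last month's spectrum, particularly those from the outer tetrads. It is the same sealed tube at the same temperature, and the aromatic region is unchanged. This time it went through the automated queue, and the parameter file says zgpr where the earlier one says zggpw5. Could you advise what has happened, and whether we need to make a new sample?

You do not need a new sample. The change in water suppression almost certainly explains the difference. The zgpr experiment saturates water during the relaxation delay, and imino protons that exchange with water pick up that saturation and lose intensity. Outer tetrads suffer most because they are more exposed. Your earlier experiment, zggpw5, uses W5 WATERGATE, which largely avoids this, and the unchanged aromatic region indicates that the fold is intact.

To recover the peaks:

1. Resubmit the same tube, requesting zggpw5 with no presaturation. Ask for a manual run if the queue does not offer it.
2. Have last month's parameters copied, particularly the temperature, relaxation delay, scan count and W5 delay, which determines where the excitation nulls fall. Tuning, shimming and pulse calibration should be done afresh.
3. Process both spectra identically and scale them to a resolved aromatic peak. The imino intensities should then agree.

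Excitation sculpting (zgesgp) is a good substitute, although intensities may differ slightly. In the unlikely event that the peaks remain weak with the original settings, check the actual probe temperature and then the sample pH, since both affect exchange.

Tuesday's spectrum is still usable for chemical shifts, but not for imino integrals. It is worth requesting a named imino experiment in the queue so that future samples avoid the default.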